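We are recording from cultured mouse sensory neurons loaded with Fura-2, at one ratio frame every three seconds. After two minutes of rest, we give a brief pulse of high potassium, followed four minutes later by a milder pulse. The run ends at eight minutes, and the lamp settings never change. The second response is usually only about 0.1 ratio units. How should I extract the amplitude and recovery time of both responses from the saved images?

A quick analysis with one constant baseline could badly misjudge your second response. Fura-2's two signals need not fade equally, so their ratio can wander while calcium stays put. For scale, a drift of just 0.0002 units per second adds up to about 0.07 in six minutes, which is most of that response. Downward drift also shortens apparent recovery, whereas upward drift lengthens it.

Start with registered, background-subtracted images and form the 340/380 ratio. Average over all the neuron-covered pixels to suppress noise.

The decisive step is to fit this average with D(t) = a·exp(−bt) over the 40 frames before the first pulse, leaving the sign of b free. Exclude both the gap between pulses and the end of the run. The neurons may still hold extra calcium at those times, and the fit would mistake it for drift. You need a quiet opening period, since spontaneous firing makes the estimate unreliable.

Project D to eight minutes. Unless its change is negligible against 0.1, convert each neuron's ratio R to Rc(t) = R(t)·D(0)/D(t). Only afterward should you subtract that neuron's resting level, taken as the mean of its corrected opening frames with values beyond two standard deviations discarded.

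For each pulse, find the peak A and its time tp, then fit A·exp[−(t − tp)/τ] to the falling phase. The recovery time is τ, the rate constant is 1/τ, and the initial rate of fall is A/τ. Look for structure in the residuals, and add a constant if a plateau survives correction. Note any elevation left over when the second pulse arrives.

You are extrapolating a long way, so see whether cells that answered neither pulse remain flat throughout. Also shift b across its confidence interval and report the effect on A and τ. A very slow recovery in a faint neuron may just reflect noise.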